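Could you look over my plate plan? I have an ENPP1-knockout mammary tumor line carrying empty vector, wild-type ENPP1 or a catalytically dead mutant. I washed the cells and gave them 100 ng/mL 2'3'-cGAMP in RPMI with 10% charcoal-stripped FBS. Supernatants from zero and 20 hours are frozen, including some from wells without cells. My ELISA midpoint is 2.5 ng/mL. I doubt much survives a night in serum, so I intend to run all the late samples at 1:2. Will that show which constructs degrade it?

The amount left in each well reflects two possible sources of ENPP1, the serum and the cells. Regular FBS supplies plenty of activity, but charcoal-stripped FBS can lack it despite retaining most of its protein. Your vector, dead-mutant and cell-free samples probably still hold nearly 100 ng/mL. At 1:2, they would be twenty times above your midpoint.

Run those samples and all the starting samples at 1:40, which comes from dividing 100 by 2.5. Only the wild-type cells should remove much cGAMP, so load their late samples at 1:40, 1:10 and 1:2.

After correcting for dilution, divide each 20-hour value by its starting value to get recovery. The fraction lost to each construct is one minus its recovery divided by the cell-free recovery.

Look at the cell-free wells first, because this behavior is documented for just one commercial serum and your lot could differ. If they hold steady while the vector wells drop, check for leftover growth medium and see whether an ENPP1 inhibitor prevents the decline.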